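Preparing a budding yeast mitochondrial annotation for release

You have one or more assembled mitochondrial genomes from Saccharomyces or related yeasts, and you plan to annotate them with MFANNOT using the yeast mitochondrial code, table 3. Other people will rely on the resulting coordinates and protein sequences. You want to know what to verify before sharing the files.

**Possible fault.** Genes may be called with AUA starts and misplaced 5′ ends. Choosing the organism's correct code does not protect against this.

**Cause.** The leading explanation is that MFANNOT admits AUA as a start because table 3 translates it as methionine. The calls may be wrong because AUA is not a normal initiator in yeast mitochondria. Some faulty ends could also be start or intron miscalls unrelated to the table.

**Diagnosis.**

1. Process your genome and the curated S. cerevisiae reference with table 3, then again with table 4. Do this before reannotating a large collection.
2. Align the core genes, exactly as called, with curated homologs.
3. Note each start that differs, however slightly and in whichever direction. The deciding sign is a table 3 AUA start that table 4 exchanges for the conserved AUG.

**First remedy to attempt when that sign is present.**

1. Take both start and end coordinates from the table 4 output, and extract the coding sequences.
2. Establish the organism's code. Saccharomyces uses table 3. For an unfamiliar species, you can run Codetta and select table 3 if CUN is inferred as threonine, or table 4 if it is not. When only the CUN reassignment is supported, and the AUA one is not, table 3 is an imperfect match.
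3. Translate with that code. Do not skip this for a table 3 organism, since the table 4 proteins have leucine instead of threonine at CUN and isoleucine instead of methionine at AUA. For a table 4 organism, the existing translation serves.

**If genes still look wrong.** Shortened genes and large extensions from intron misannotation or readthrough can remain. Edit them manually against the homologs. Inspect start codons with any MFANNOT version, and also with other programs or fungi.

**What to release.** Release the table 3 output if that is the organism's code and the starts agree with the homologs. If it takes table 4 to recover the conserved starts, release its reviewed coordinates with proteins translated in the organism's code.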